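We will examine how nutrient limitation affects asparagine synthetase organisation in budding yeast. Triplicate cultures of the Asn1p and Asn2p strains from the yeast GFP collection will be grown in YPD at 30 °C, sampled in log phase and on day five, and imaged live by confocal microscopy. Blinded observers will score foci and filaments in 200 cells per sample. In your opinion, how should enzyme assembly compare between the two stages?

The collection's GFP can dimerise weakly, which raises the question of whether the tag itself could build the structures being scored. However, that association needs roughly 100 µM protein, whereas these enzymes, expressed from their own promoters, are at roughly low micromolar levels. GFP might stabilise an existing assembly and shift the exact percentages, but it is unlikely to initiate one, and both stages carry the same tag.

I would expect much more assembly on day five. Log-phase cells should show mostly diffuse cytoplasmic Asn1p and Asn2p. Once carbon is exhausted and the cytoplasm becomes more acidic and crowded, both enzymes should form foci and short filaments in many more cells.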